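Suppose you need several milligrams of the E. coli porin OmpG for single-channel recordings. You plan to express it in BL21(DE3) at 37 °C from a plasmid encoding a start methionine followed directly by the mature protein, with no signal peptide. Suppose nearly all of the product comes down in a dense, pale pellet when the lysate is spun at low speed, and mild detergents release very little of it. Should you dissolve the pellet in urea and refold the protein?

**Likely cause.** The protein has collected in cytoplasmic inclusion bodies, and refolding is the right remedy.

An insoluble porin does sometimes give a false impression of misfolding. Campylobacter jejuni major outer membrane protein (MOMP), exported in E. coli with a signal peptide, resists several detergents once the membranes have been treated with sarkosyl. It extracts much better from untreated total membranes, so refolding would be premature in that case.

Your construct, however, has no signal peptide. The protein cannot be exported and never reaches the outer membrane, so changing the way you extract membranes will not uncover a folded supply of it.

**Remedy.**

1. Lyse the cells thoroughly, with DNase present, and collect the inclusion bodies at about 10,000 × g for 20 minutes.
2. Resuspend them in Tris buffer at pH 8.0 containing 1% Triton X-100, and spin again to remove membrane contaminants. Repeat the wash without detergent.
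3. Dissolve the pellet in freshly prepared, buffered 8 M urea at room temperature. Spin out whatever remains undissolved.
4. Purify the unfolded protein by anion exchange in urea, eluting with a salt gradient.
5. Dilute it into buffer containing octyl glucoside, keeping the final detergent concentration well above its critical micelle concentration. Incubate overnight or longer to allow the barrel to form.
6. Follow folding by running boiled and unboiled samples on SDS-PAGE. Folded OmpG migrates faster than the denatured protein.
7. Remove aggregates and remaining urea by gel filtration in detergent, and test the folded peak in a bilayer.

If folding is incomplete, lower the protein concentration or lengthen the incubation. Keep the inclusion body pellet as your starting material and proceed with urea.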